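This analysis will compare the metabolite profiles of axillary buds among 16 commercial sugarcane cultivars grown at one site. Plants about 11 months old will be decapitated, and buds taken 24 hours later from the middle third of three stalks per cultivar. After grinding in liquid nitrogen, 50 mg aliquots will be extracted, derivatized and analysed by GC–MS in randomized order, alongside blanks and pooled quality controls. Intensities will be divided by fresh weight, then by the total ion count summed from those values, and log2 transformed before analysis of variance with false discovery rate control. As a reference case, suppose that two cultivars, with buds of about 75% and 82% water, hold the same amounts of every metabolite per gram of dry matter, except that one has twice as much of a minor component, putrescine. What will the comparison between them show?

Let's imagine we got the wrong answer despite clean blanks and tight pooled controls. Our first suspect would be water, which neither control sees. A 50 mg aliquot holds 12.5 mg of dry matter in one cultivar and 9 mg in the other, so per fresh weight, everything looks about 1.39 times higher in the drier buds.

But now we follow the next step. The total ion count carries that same factor, so dividing by it cancels both the water difference and the weight itself. We are left with each metabolite's share of the total signal. Could doubling putrescine distort that total? If it contributed, say, 0.5%, the other metabolites would shift by only about 0.007 log2 units, which is negligible.

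Working back further, the cancellation requires signal to scale with amount. Sugarcane is rich in sucrose, and an overloaded peak could make the total respond too weakly while pooled injections remained reproducible. To mimic a twofold change this would not suffice, since even a completely fixed total leaves only the 1.39-fold loading difference, or 0.48 log2 units. Partial saturation would leave a smaller offset shared by most metabolites. A dilution series of the pool would reveal it, but nothing given indicates that it is happening.

We should therefore see putrescine about twofold higher, close to one log2 unit, with the other metabolites essentially unchanged. Whether it passes false discovery control depends on the scatter among three stalks, but the water difference should neither create nor conceal a difference.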